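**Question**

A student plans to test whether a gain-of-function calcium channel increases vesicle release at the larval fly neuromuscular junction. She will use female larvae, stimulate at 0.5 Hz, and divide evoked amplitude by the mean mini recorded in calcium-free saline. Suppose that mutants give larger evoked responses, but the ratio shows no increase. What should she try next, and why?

**Model answer**

Her ratio equates one spontaneous event with one elementary unit. Where units can act together, this equation overstates their size and understates their number. Candida yeast that cannot cut their connecting walls illustrate the problem: a cytometer records each cluster as one bright cell.

Here, some mutant minis probably consist of several vesicles. An enlarged denominator could then cancel a real rise in the numerator, and she would wrongly attribute the stronger synapse to bigger quanta.

Adding tetrodotoxin would not settle it. Like calcium removal, it abolishes giant events but can leave the other minis inflated. She should instead make evoked release rare, adjusting calcium for each genotype until about 80% of stimuli fail. Poisson statistics then predict that about 90% of successes are single vesicles. Stimulation must stay well above threshold, so that failures reflect release.

From about 100 successes, she should take the centre of the first peak above the failures, since their mean includes multiple releases. Dividing her original responses by this value, with correction for nonlinear summation, will test whether the mutants release more vesicles.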